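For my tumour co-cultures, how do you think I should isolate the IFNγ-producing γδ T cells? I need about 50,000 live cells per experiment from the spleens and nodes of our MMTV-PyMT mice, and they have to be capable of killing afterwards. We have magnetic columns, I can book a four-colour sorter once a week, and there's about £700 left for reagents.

Use your columns to deplete unwanted cells, sort the CD27+ γδ T cells, and expand them briefly. CD27 marks the IFNγ-biased subset without stimulation or fixation, and it excludes most of the IL-17 producers that mammary tumours can expand. If your PyMT mice are on FVB/n, as many are, don't add or substitute NK1.1, since this B6 marker of IFNγ producers can favour the IL-17-biased cells in that strain.

Mash the spleens and nodes from two or three mice without enzymes. Block Fc receptors, add biotinylated anti-TCRβ, CD19 and CD11b, and remove the labelled cells with streptavidin or anti-biotin beads. Count first, because tumour-bearing spleens are full of myeloid cells and easily overload a column. Your four colours are then viability, TCRδ, CD27 and fluorescent streptavidin as a dump channel. Sort with a 100 µm nozzle into medium with 20% serum. Expect a few tens of thousands per mouse, but check with a pilot.

Plate 10,000 to 20,000 cells per round-bottom well in complete RPMI with 50 µM β-mercaptoethanol, using coated anti-CD3, anti-CD28, about 100 U/ml IL-2 and 10 ng/ml IL-15. Move them off the antibodies after three days and use them around day seven, which fits your weekly slot and generally improves killing. If your question is how the tumour has conditioned them, pool more mice and just rest the cells overnight in IL-15, as expansion may erase that difference.

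On the first run, check an aliquot for IFNγ and IL-17 after four hours of PMA, ionomycin and brefeldin A. For killing, 2,000 targets per well lets you run 5:1, 2:1 and 1:1 in triplicate with 48,000 effectors. Include targets alone with the same cytokines.

Spend the £700 on beads, missing antibodies and IL-15, borrowing what you can and titrating the beads, which are the main recurring cost. If you miss a sorter slot, depletion followed by positive selection for TCRδ works, but leaves the subsets mixed. I'd only buy an IFNγ capture kit if you need proven secretors, since it requires prior stimulation and would swallow most of your budget.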